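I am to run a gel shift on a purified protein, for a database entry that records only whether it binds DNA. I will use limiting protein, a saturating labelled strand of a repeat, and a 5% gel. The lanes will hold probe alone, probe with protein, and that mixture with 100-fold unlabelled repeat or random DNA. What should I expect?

The last lanes set a large crowd against the probe for a small stock of protein. A plentiful rival can take most of any limited stock despite a weak grip, so I may well lose the shift in both. That pattern can hide strong selectivity, especially if the other strand is the preferred one. To call the protein nonspecific, I would need affinities for both strands, the duplex and scrambles.

But the entry makes no claim about preference. Its answer comes from the lane without competitor, which nothing in the neighbouring tubes can alter.

I'll run the gel as planned. If the protein forms a stable complex, I expect a slower band that is absent with probe alone. If I see that, I'll record "binds DNA", however much the competitor lanes fade.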